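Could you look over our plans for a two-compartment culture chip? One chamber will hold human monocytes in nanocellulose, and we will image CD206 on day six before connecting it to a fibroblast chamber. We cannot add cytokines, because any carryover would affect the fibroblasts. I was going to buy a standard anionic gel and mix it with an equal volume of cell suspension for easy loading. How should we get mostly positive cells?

Change the gel order first. Products sold as anionic are usually carboxylated, and you should expect only about half the positive fraction that phosphorylated fibrils give. Sulfated fibrils do worse still. These differences persist at similar stiffness and substitution, so charge is a poor purchasing guide.

1. Obtain 0.5% phosphorylated wood nanofibrils with about 0.84 mmol/g phosphate, and autoclave at 121°C for 15 minutes.
2. Drop the equal-volume mixing, which would halve the solids and soften the gel. Using a positive-displacement pipette, blend one part 10× PBS into 19 parts gel.
3. Add one part concentrated cells to 20 parts of that blend, and load the chamber.
4. Supply serum-free MammoCult with 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin, and feed on day three.
5. Measure CD206 and viability on day six against the same donor's unstimulated and M-CSF/IL-4 cultures.

Support comes from few donors and one material, so run ordinary wells beside the first chips. These macrophages can also lack CD163 and release extra IL-1β, which could affect your fibroblasts.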